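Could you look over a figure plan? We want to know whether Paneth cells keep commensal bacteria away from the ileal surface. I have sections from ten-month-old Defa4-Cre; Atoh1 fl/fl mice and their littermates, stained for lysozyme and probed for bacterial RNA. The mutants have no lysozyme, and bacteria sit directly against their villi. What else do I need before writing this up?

Check whether the mucus-producing cells are still there. This cross can be Paneth-specific when young, but by ten months expect small intestinal goblet and enteroendocrine loss too, with the colon spared. Missing mucus could explain your images.

Stain adjacent sections for MUC2 and chromogranin A, using each animal's colon as a positive control, and compare counts per crypt-villus unit with littermates. Evidence for the progression is thin, so let those counts decide. If both lineages are depleted, report small intestinal secretory cell loss, and test your Paneth hypothesis in young mice validated the same way.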